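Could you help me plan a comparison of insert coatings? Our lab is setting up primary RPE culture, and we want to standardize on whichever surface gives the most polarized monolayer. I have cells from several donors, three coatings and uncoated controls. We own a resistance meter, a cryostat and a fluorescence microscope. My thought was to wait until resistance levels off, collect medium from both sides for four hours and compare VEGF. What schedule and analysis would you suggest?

The most important change is to make BEST1 localization your deciding measurement. A four-hour VEGF ratio may favor your uncoated controls, because coated cultures can read even or apically biased despite having correct membrane polarity.

First, grow everything in matched serum to about day 28, since morphology keeps developing after resistance plateaus. Record resistance without imposing a pass mark.

Next, fix for 30 minutes in 4% paraformaldehyde and save a piece of each membrane for ZO-1 and actin. Give the remainder 30 minutes each in 10% and 20% sucrose, followed by 30% overnight at 4 °C. Embed, cut 10 µm cross-sections, and image BEST1 and nuclei at about 63×.

Then divide each side's total fluorescence by its signal area and take the basolateral:apical ratio, which should exceed one. Order the coatings by their means across donors. Where donor variation swallows the differences, choose on resistance, epithelial appearance and how reliably cultures succeed.

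Finally, confirm unbroken junctions and actin rings in your favorite. If you want VEGF as supporting evidence, collect for about 24 hours and correct for chamber volumes, remembering that coating effects may persist.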